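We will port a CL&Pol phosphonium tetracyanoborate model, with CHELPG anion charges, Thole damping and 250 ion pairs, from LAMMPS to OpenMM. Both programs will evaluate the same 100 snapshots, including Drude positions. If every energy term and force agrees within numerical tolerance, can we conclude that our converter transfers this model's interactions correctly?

Review. Chaotic divergence often spoils comparisons between programs, but fixed snapshots leave nothing to diverge. I also noticed potential-fitted charges on buried atoms in a polarizable liquid. Induction probably amplifies their errors, and for this anion the result is aggregation and severalfold slow diffusion, which calls for dipole-corrected Hirshfeld (ADCH) charges when predicting transport.

To mislead you, though, that defect must enter a claim about the real liquid. Your claim is that two programs calculate the same quantities from the same inputs. An unrealistic charge appears equally on both sides, while a mistranslated one still produces a mismatch.

Agreement would therefore support your conclusion. Keep the CHELPG charges and run the comparison as written.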